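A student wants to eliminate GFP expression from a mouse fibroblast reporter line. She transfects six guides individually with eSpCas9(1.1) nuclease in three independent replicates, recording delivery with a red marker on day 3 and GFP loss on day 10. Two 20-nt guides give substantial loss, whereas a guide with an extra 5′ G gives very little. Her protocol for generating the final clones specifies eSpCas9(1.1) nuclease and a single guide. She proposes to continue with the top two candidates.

Question 1. When would results like these be a poor reason to reject a guide?

Answer. They would be a poor reason if the final editor were a D10A nickase pair. Guides that are weak with a high-specificity nuclease, including those with long or short spacers, can succeed with its nickase alongside a partner. Pairs must then be screened directly with that nickase.

Question 2. Does that concern affect her proposal?

Answer. It does not, because her clones will be made with the same nuclease and single-guide format that she tested. Her screen measures the relevant activity. She can keep the two leaders and drop the extended guide on its poor performance.

Question 3. How should she make the final choice?

Answer. She should calculate (GFP-negative fraction − background) / transfected fraction for each well, using non-targeting control cells for background, and compare the means against replicate variation. She should then repeat the leaders and sequence across their cut sites. The best reproducible guide wins, with predicted off-targets deciding any tie.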